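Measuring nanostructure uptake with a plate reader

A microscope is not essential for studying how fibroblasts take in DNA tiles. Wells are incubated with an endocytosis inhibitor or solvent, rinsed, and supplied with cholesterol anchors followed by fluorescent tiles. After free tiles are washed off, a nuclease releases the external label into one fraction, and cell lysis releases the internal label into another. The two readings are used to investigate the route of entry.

Expect both fractions to lose fluorescence. Although an artificial anchor should not need endocytic machinery, prior drug exposure can reduce tile attachment, so the lysate alone may exaggerate the entry block.

Subtract blanks, correct for cell number, and divide each fraction by its solvent control. Comparable declines may reflect poor attachment, while a much steeper lysate decline suggests hindered entry. Confirm this against solvent wells given fewer tiles to match the external reading. Few systems have been characterised, so check attachment in your own cells at 4 °C.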